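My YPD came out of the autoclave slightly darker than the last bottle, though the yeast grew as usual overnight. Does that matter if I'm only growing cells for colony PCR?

No, that's fine for colony PCR, so go ahead and use it. The darker colour comes from glucose caramelising and reacting with amino compounds in the peptone and yeast extract. It varies with how long the bottle stays hot, and normal overnight growth tells you the medium is still good. I'd only remake it if it were very dark brown and growth had slowed, or if you needed closely matched batches for growth measurements.

For the PCR, fresh cells and a small amount of them matter much more. If you're sampling liquid culture, spin down about 50 µL and rinse once with water to remove the medium. Heat a pinhead of cells in 20 µL of 20 mM NaOH at 95 °C for 10 minutes, spin briefly, and use 1 µL of supernatant in a 25 µL reaction. Products under about 1 kb are the most dependable. If you get no band, try a tenfold dilution of the lysate first, since too much cell material inhibits the reaction.

For paler, more consistent YPD next time, autoclave the yeast extract and peptone in 900 mL of water, then add 100 mL of separately sterilised 20% glucose. Taking bottles out promptly once the cycle has safely finished also helps.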